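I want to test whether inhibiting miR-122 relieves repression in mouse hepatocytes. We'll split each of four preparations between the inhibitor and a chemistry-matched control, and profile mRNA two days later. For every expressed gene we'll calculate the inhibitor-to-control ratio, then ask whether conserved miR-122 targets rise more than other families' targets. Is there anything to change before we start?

Transfection stress is what most people would query, but your matched control undergoes it too. You are also reading high target expression as a sign of less repressor. That becomes unreliable when "high" means higher than other genes in the same sample. There, miRNAs with raised targets aren't detectably scarcer than those with unshifted ones, probably because many in both groups are too rare to act, and perhaps because the gene sets differ intrinsically.

Your ratios, however, compare each gene with itself under two conditions. Its baseline expression cancels, and miR-122 is abundant in hepatocytes, so there is repression available to lose. A selective rise in those same targets after inhibition would be proper evidence of relief.

Go ahead as written. Keep the preparations paired, test the miR-122 targets for an upward shift relative to the other targets, and interpret such a shift as lost repression.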